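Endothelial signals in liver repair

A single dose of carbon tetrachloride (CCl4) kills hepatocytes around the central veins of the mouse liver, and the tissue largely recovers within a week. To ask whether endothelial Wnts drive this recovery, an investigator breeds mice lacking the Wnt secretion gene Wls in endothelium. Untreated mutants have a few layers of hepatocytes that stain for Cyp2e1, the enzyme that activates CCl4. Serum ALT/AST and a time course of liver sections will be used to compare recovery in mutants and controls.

Give CCl4 first, and delete Wls afterwards. Mice that lose endothelial Wls before a single dose can show no detectable injury, with normal ALT/AST, intact architecture and no macrophage infiltrate. Such livers reveal nothing about repair.

The remaining Cyp2e1 band does not guarantee even a thin cuff of necrosis, since the outer one or two positive layers survive in normal livers too. Residual cells may activate too little CCl4 to die, although this is untested. Nor does a narrow band guarantee protection: stellate cell Rspo3 deletion narrows the band but only reduces necrosis. Initial injury must be measured in each genotype.

1. Use an inducible driver such as Cdh5-CreERT2, so that zonation is normal at dosing.
2. Give CCl4 on day 0, followed by three consecutive daily tamoxifen doses. Treat Cre-only controls identically.
3. Include both genotypes with tamoxifen but without CCl4. Deletion alone lowers glutamine synthetase (GS) and Cyp2e1, so their loss does not prove damage.
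4. Confirm similar ALT/AST rises on day 2, supported by histology and perivenous F4/80-positive infiltrates on days 3–5. If injury differs, later differences cannot be assigned to repair alone.
5. Measure GS, Cyp2e1 and E-cadherin domains around days 5, 7 and 15, against each genotype's own baseline.

Controls should nearly recover by day 7. Expect mutants still to have almost no GS, a narrow Cyp2e1 band and perivenous E-cadherin on day 15. E-cadherin also spreads on days 2–5 of normal repair, so only persistence indicates a defect.

The evidence for protection comes from few animals and leaves room for slight or transient injury, so run a small pilot with a bleed before day 2. Do not extend the expectation to other doses, chronic exposure, other toxicants or surgery. The driver also cannot distinguish sinusoidal from central vein Wnt sources.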